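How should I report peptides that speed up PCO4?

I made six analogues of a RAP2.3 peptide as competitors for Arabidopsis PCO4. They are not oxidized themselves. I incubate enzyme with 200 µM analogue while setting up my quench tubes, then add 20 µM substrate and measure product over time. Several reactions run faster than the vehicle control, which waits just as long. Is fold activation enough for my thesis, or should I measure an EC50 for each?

**Best answer:** Hold off on both until you have changed the mixing order. Leaving PCO4 with an unreactive substrate mimic can boost its rate several-fold, even when that peptide would otherwise inhibit. Binding may put the enzyme in a more active conformation that lingers after substrate takes over, although this is unproven. Equal waiting time does not fix it, because the vehicle contains nothing to trigger the change.

Put the analogue in the substrate solution and start by adding enzyme. Alongside, repeat your original order with a fixed six-minute wait. Include vehicle and an unrelated peptide in both, fit each curve's linear portion, and divide by the corresponding vehicle rate.

An analogue counts as an inhibitor if simultaneous addition gives a ratio below one by more than control scatter. Confirm that with a concentration series mixed the same way. Report any increase after the wait separately, as a preincubation effect. Before calling it activation, check that it exceeds the unrelated peptide's effect and that the absolute rate beats freshly diluted enzyme, since your analogue might simply preserve activity.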